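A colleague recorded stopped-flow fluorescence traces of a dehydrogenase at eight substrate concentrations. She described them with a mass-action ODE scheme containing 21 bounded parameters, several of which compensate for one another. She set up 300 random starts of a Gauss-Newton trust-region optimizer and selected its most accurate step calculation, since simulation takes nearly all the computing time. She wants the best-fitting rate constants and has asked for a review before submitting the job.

I would change the step calculation. Solve each trust-region subproblem in the plane of the gradient and the Newton direction. An exact solution over all parameters usually gives fewer successful starts per gradient evaluation, even if its algebra costs nothing. Gauss-Newton only approximates the Hessian, and the exact step probably follows the errors more faithfully. The same applies to BFGS and SR1, whose negative curvature in SR1's case is often unhelpful.

Given gradient g, approximate Hessian B and radius Δ, she should proceed as follows.

1. Collect in v each parameter's distance to the finite bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Compute the Newton direction −H⁺ĝ by SVD-based least squares. If H is indefinite beyond roundoff, use the eigenvector of its most negative eigenvalue instead.
3. Orthonormalize that direction and ĝ into the columns of Q, keeping only one if they are parallel.
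4. Minimize ĝᵀQq + ½qᵀQᵀHQq exactly for ‖q‖ ≤ Δ, and propose DQq.
5. If this crosses a bound, take whichever predicts the largest decrease among the truncated step, the constrained gradient step and the reflected step, with repeated reflections allowed. Reject any step predicted to raise the objective.

Her bounds should stay finite and plausible. She could also build BFGS alongside Gauss-Newton and switch permanently after 50 consecutive iterations at an unchanged radius, although this sometimes hurts.

Results differ between labs, and the explanation is unproven, so she should first run both solvers from identical starts. For each, she should count runs ending within two negative log-likelihood units of the best pooled fit, then divide by total gradient evaluations. Both count and ratio matter, because early stopping can conceal lost successes. She should also log unchanged radii and indefinite H. If the exact solver clearly wins, she can keep it.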